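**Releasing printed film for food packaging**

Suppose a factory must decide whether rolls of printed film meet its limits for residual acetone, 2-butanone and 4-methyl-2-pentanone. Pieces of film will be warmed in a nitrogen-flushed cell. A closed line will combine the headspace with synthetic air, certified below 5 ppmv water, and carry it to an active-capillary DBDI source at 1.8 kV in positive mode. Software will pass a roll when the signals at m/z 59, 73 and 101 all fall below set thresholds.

The closed line admits no room air, and neither cylinder supplies appreciable water. That matters because the source's familiar softness depends on moisture. In very dry air, ketones of this size give mostly fragments, even with no collision energy applied. The three monitored ions can then be weak while solvent is plentiful, and a contaminated roll could pass, especially against thresholds set under moister conditions. Water from the film is no safeguard, as the concentration needed to keep the ions intact remains undetermined.

Set up the screen as follows.

1. Bubble the carrier air through pure water before it joins the sample stream. Use 850 sccm of carrier in a total of about 1100 sccm, and allow at least 8 minutes for equilibration.
2. Acquire full scans of an empty cell and a 2-hexanone standard, beginning at m/z 10 so that the light background ions are visible.
3. Bypass the bubbler, let the signal stabilise and repeat the scans. Then restore the bubbler and repeat them again, leaving all settings alone. Expect dry gas to reduce the blank's total ion current more than tenfold and make m/z 29 dominant. The standard's m/z 101 should be replaced reversibly by m/z 45 and 55. This shows how your own instrument responds.
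4. With humid carrier, calibrate all three solvents across their limits. Look for hydrates and for proton-bound dimers at the higher levels, and derive the thresholds from these calibrations.
5. Maintain the same humidity for standards and films by fixing the flows and water temperature. Run replicates near each limit to learn what precision you actually achieve.
6. Bracket each batch with a standard at the limit, so that an empty bubbler cannot masquerade as clean film.

Humid full scans do not separate hexanone isomers, so use collision-induced dissociation if a peak at m/z 101 needs a specific identity. Release a roll only when it falls below the humid-carrier thresholds and both bracketing standards respond correctly.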